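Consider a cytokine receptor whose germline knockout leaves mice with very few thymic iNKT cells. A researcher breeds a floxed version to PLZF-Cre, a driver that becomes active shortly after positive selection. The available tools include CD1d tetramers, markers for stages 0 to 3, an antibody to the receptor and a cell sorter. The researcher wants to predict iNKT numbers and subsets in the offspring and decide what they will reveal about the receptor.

Question 1: What would a quick prediction of severe depletion get wrong?

Answer: It would treat promoter activation as protein removal. Excision can be delayed and partial, and deleted cells can retain receptor, so numbers, stages and subsets may all be normal. Il2rb behaves this way, although that evidence rests on one floxed allele, and other targets need checking.

Question 2: Which measurements should guide the prediction?

Answer: Establish deletion at every stage through an allele-linked reporter or sorted-cell genotyping. Then express receptor fluorescence as (deleted − background) / (same-stage control − background). Predict the germline defect only when most cells lose the protein before the step requiring it. Within each mouse, deletion that increases with maturity suggests tolerance, while a decrease suggests that escapees have an advantage.

Question 3: What would normal counts mean if deleted cells had less Bcl-2 but retained some receptor?

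Answer: They would show that cells tolerate this partial loss, since reduced Bcl-2 need not kill them. Remaining signalling might suffice, or the requirement might have passed. Test cytokine responsiveness, and compare young germline knockouts or a validated earlier driver.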